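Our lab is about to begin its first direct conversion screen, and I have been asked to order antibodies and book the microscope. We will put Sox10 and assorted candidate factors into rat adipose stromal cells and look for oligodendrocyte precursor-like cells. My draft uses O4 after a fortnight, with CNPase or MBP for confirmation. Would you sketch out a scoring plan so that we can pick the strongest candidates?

Order an antibody to myelin-associated glycoprotein (MAG), and book the microscope for weeks four and six. A fortnight could lose good candidates, as the earliest converted cells need three to four weeks. It could also promote poor ones, because O4 and cell growth follow from Sox10 alone. Your confirmation would not catch the error, since CNPase and some MBP are present in the stromal cells to begin with, as are O1 and some MOG. MAG is not, and despite its reputation as a late marker it comes up early in this conversion.

Put empty-vector and Sox10-only wells on every plate, and keep the transgenes expressed. Use the empty-vector signal to set your MAG cutoff. Image each well completely, since colonies will be scarce, and accept a cell only if it has MAG, a small body and branched processes. Rank candidates by accepted cells per hundred intact nuclei, relative to Sox10 alone.

Only one laboratory's work supports this, so confirm that MAG stays uncommon in your controls. Check winners for periaxin and myelin protein zero, because Schwann cells express MAG too.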